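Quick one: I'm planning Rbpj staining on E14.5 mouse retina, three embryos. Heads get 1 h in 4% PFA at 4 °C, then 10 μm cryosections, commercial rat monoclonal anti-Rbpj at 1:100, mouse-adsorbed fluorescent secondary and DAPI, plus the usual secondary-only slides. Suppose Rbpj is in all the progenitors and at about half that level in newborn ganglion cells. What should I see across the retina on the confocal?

Rbpj is the DNA-binding partner of Notch and sits in the nucleus whether or not Notch is active, so the stain should overlap DAPI, with brightness roughly following protein concentration. At E14.5, the retina consists mostly of a thick outer neuroblastic layer packed with elongated progenitor nuclei. Newborn ganglion cells migrate inward to form a thinner layer of rounder nuclei beside the vitreous, with the centre developing ahead of the periphery.

With a rat primary on mouse tissue, I'd briefly wonder about the secondary picking up endogenous mouse IgG. To obscure your pattern, though, that signal would have to be substantial and nuclear. Your secondary is mouse-adsorbed, any residual binding would be mainly in vessels and extracellular spaces, and the secondary-only slides would reveal it. It doesn't change the expectation.

You should see a broad band of bright, closely packed nuclei across the neuroblastic layer, and an inner band of ganglion cell nuclei that are dimmer but still positive, at roughly half the intensity after background subtraction. The dimmer band should be thickest centrally, around the optic nerve head, and taper towards the periphery, where nearly the full thickness will be bright progenitors. Expect a few dimmer nuclei within the neuroblastic layer too, as newborn ganglion cells pass through it. Dividing cells at the outer, apical edge may look more diffuse, and the nerve fibre layer should be largely dark. The secondary-only slides should show no nuclear pattern.

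A twofold difference looks fairly modest by eye, and the tighter packing of progenitors will exaggerate it at low magnification. To see the true ratio, keep the progenitors below saturation and compare mean intensity per nucleus between layers in the same optical section. All three embryos should show the same arrangement.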